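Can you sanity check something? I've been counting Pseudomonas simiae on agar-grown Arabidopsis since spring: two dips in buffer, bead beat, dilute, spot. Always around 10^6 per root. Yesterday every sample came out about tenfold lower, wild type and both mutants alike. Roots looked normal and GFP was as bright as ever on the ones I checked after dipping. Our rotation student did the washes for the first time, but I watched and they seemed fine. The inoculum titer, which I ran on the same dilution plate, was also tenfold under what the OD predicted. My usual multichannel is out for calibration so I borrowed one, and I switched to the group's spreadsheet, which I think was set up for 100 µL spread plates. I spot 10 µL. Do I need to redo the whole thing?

Probably not, because this looks like the spreadsheet. If it assumes 100 µL and you spotted 10 µL, every result comes out exactly tenfold low. That fits the inoculum dropping too, which the washes can't explain, and the normal GFP suggests colonization was fine.

Check the volume cell or formula, then work one sample by hand. CFU per root is colonies times the dilution factor, divided by 0.01 mL, times the homogenate volume in mL. For example, 20 colonies at a thousandfold dilution from 0.5 mL gives 10^6. You can also compare yesterday's raw counts with an old run at the same dilution. If they match, correct the volume and keep the data.

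If the raw counts really are tenfold down, check whether the dilution rows were labeled one step off, then test the borrowed multichannel by weighing water at the volumes you used (10 µL should weigh 10 mg). For a pipetting fault, replate any refrigerated homogenates today with a trusted pipette. Storage can shift absolute counts, but the genotype comparison should still be informative. I'd only repeat the experiment if the gap stays unexplained or you can't recover numbers you need.

Save your own copy of the sheet with spot volume as a visible input, and tell the student their washes look fine.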